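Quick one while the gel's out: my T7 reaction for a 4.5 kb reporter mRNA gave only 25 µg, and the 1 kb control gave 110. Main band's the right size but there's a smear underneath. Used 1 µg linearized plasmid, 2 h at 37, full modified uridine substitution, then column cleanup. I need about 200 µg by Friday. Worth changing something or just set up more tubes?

Change a couple of things first, since more tubes will also give you more smear. My best bet is the template, either too few copies or carryover from its preparation. The control makes bad shared reagents unlikely.

1. Repurify the linearized plasmid by phenol/chloroform extraction and ethanol precipitation to remove salts and miniprep RNase, and check that it runs as one band.
2. Try 2 µg per 20 µL with RNase inhibitor for 3 hours, since 1 µg of a large plasmid supplies relatively few promoters. Assemble at room temperature.
3. Save 1 µL before cleanup, because long RNA can elute poorly. Check the column's capacity and elute twice with warm water, or use 2.5 M LiCl precipitation.

Run one pilot today and compare equal fractions before and after cleanup on a denaturing gel. A much stronger crude lane means column loss. Smear in both means degradation or premature termination, so also transcribe the control with your plasmid mixed in. If the control RNA degrades, the plasmid carries RNase. If it stays sharp, try 30 °C for 4 hours.

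At 60 to 80 µg per reaction, four tubes will cover you. If yield stays put but the full-length band clearly dominates, pool ten for routine reporter work, bearing in mind that cleanup won't remove long fragments.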